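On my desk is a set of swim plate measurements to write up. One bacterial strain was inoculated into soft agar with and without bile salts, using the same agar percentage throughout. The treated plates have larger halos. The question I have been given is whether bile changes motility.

Weighing out equal agar does not ensure equal firmness. Bile can weaken the gel, so these halos alone cannot tell me whether the cells changed.

I will expose one mid-log culture during growth, leave another untreated, then gently wash both and immediately inoculate matching plates without bile, reading them early. That makes the gels comparable but could miss a short-lived response. To catch one, I will track cells still in liquid with or without bile. Their speeds and the percentage moving will carry the most weight in my answer.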